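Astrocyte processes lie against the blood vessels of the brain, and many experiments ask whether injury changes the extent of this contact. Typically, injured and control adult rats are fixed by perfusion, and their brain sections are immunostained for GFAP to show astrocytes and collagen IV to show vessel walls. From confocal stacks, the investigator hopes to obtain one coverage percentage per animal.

In this tissue, the segments richest in GFAP often show little collagen IV, even in controls and despite pepsin retrieval. Masking on collagen therefore discards the best-covered vessels and lowers the estimate. Instead, label vessels independently and calculate the percentage of that surface apposed by GFAP. First verify that the label is unbroken and that GFAP staining matches conventionally fixed tissue: in mice, tomato lectin can mark vessels incompletely, and fluorescent gelatin can diminish GFAP-positive area. Evidence for the collagen gaps is only qualitative, so compare both masks in every group.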